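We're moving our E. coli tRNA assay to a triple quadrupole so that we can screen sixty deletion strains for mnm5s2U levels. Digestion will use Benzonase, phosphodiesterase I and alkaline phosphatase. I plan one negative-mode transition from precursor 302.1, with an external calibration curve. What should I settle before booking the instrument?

Widen the acquisition list first. That digest leaves a few percent of mnm5s2U as dinucleotide and an unknown share as a +154 Da product, and your single transition records neither. Search one complete full-scan run for m/z 608.1 and 456.1 (±0.2). Confirm the peaks through isotopes, modified-base fragments and absence from an enzyme-only blank, then build transitions for both. A weak dinucleotide signal alone cannot demonstrate full recovery. Screen with all three forms, and list the uncorrected free amounts as lower bounds until the others are shown to be negligible or accounted for.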